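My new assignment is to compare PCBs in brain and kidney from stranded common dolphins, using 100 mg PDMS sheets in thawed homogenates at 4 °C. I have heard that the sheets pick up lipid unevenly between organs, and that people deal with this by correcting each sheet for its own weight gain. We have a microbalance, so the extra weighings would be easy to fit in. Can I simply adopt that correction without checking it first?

No, I need to check it. Sheets do gain about half as much in brain as in the leaner kidney, and absorbed lipid does inflate concentrations. But part of the gain could be water or residue, and it may total only 0.3 mg.

I'll weigh before and after exposure, using triplicates and blanks per organ to see whether gains exceed noise and match blank-subtracted extractable lipid. If so, I'll first try dividing each concentration by 1 + Kf, with K the lipid/PDMS partition coefficient and f that sheet's fractional gain. If noise dominates, I'll use organ means.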